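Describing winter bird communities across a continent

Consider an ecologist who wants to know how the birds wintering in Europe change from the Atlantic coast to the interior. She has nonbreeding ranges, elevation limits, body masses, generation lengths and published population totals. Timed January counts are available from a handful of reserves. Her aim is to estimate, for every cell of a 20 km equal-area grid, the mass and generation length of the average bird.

Although her target is an average over individuals, she should begin with an average over species. After removing unsuitable elevations from each range, she lists the S species in a cell and calculates Σt/S, where t is log mass or log generation length.

This works because the two averages differ only when abundance covaries with the trait. Among wintering birds at one site, mass and generation length can say almost nothing about which species are numerous. Population divided by range area, the obvious weight, therefore has little bias to correct. It also assigns a species the same density everywhere, so a few birds with high range-wide densities can control cells where they are scarce. The resulting map often agrees less well with ground counts.

The reserves provide a necessary check, since support for this practice is largely North American. She calculates Σnt/Σn from effort-corrected counts n, regresses mapped on observed values, and reports R² and slope. Abundance weights are justified only where they improve that test on the same species. Even with equal weights, mapped gradients may be less than half as steep as real ones.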